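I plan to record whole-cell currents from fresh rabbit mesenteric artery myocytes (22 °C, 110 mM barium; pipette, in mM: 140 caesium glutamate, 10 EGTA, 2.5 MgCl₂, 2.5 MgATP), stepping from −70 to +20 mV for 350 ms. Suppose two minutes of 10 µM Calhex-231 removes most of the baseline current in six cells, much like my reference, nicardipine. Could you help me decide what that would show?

Let's sit inside the myocyte from break-in. Caesium replaces its potassium, and external barium further suppresses potassium currents. Each step to +20 mV opens voltage-gated calcium channels, and barium flows in. Nicardipine sensitivity tells us that this current is mainly L-type.

Meanwhile, the cell is losing cytoplasmic constituents to the pipette, so we should ask whether its channels would fade anyway. We are supplying MgATP, buffering calcium with EGTA, using barium and working at 22 °C, all of which help preserve the current. Rundown over two minutes might be roughly 10 to 20%. To mimic the drug, it would have to remove most of a previously steady current just as we apply the compound, in all six cells. That is unlikely, although a matched vehicle recording would refine the percentage inhibition.

Could the pulses themselves leave the channels inactivated? Barium greatly reduces calcium-dependent inactivation, and with the usual several seconds or more at −70 mV, channels recover from a 350 ms step. Any accumulation would also appear during our baseline. The cell should therefore still have working channels when the drug arrives.

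We can conclude that 10 µM Calhex-231 strongly inhibits the voltage-gated, predominantly L-type calcium channel current in these myocytes, without needing endothelium. That provides a plausible route to vasorelaxation. It does not by itself establish direct channel binding, independence from the calcium-sensing receptor, or the same potency as nicardipine.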